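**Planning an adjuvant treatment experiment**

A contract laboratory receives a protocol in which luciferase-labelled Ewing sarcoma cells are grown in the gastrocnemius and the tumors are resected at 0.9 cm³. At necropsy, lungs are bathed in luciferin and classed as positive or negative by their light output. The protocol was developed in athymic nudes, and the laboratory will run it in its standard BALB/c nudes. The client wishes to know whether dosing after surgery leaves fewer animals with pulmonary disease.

Specify histological incidence as the primary endpoint before ordering animals. Light output depends on lesion size, which can fall in another strain while incidence appears unchanged. In this host, anticipate almost uniformly dark lungs despite micrometastases in roughly 50–60% of controls. Imaging could therefore conceal a real benefit at any group size. Examine evenly spaced hematoxylin and eosin sections from all lungs, allowing about 42 evaluable mice per arm to detect a halving from 60%. Because the evidence is narrow and reports conflict, verify these assumptions by imaging and sectioning about ten untreated mice.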